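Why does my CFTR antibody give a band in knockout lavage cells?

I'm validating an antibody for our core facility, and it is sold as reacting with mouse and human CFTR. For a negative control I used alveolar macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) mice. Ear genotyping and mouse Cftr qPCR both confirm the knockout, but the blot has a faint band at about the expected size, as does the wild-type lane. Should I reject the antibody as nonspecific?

The Tg(FABP-hCFTR) in your strain name means that band could be real CFTR. The promoter is nominally intestinal, but the human transgene is expressed in marrow-derived macrophages, and expression has been reported in alveolar macrophages too. Both of your checks can confirm the mouse knockout while missing it.

Repeat the blot with macrophages from Cftr-null mice that have no rescue transgene. Don't substitute F508del or G551D cells, which can retain protein. If the band disappears in the transgene-free nulls, that supports specificity. If it stays, suspect cross-reactivity.

Also test DNase-treated RNA from your lavage macrophages with two assays, one specific to the disrupted mouse region and one that detects human CFTR. Run wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase alongside them. If your second primer pair recognizes both species, a product with that pair but none with the mouse pair points to the transgene. Sequence it to rule out leftover mouse transcript.

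Until then, keep the antibody and stop listing these cells as a negative control.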